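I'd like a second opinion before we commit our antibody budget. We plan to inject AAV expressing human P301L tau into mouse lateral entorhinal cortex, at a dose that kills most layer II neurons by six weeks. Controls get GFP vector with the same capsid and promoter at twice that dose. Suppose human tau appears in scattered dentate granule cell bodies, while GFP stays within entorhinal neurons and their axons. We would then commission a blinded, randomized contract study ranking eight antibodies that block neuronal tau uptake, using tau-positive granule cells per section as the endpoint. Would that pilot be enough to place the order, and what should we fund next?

The contract study only makes sense if granule cells become positive by taking up extracellular tau that antibodies can reach. Direct vector leakage into the dentate is one alternative, but confined GFP at twice the dose makes that unlikely. Retrograde transduction is also a poor explanation, since granule cells do not project to entorhinal cortex. Shared capsid and promoter largely dispose of ordinary differences in tropism.

However, the tau vector kills the neurons carrying it, while the GFP vector presumably leaves them intact. The control therefore shows only that vector stays put in a healthy pathway. Degenerating neurons and their terminals could release residual particles or vector genomes, alongside protein and debris, right beside granule cell dendrites. Denervation and inflammation could also change what those cells take up or express. Doubling the GFP dose reproduces none of this.

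Scattered positive cells might thus be making human tau themselves, in which case uptake blockers would have little to act on, and blinding would not rescue the ranking. Even true protein transfer might reflect a flood from dying cells that poorly represents spread between living neurons. Vector transfer is not necessarily the likeliest explanation, but it is a credible one that this pilot leaves open.

The pilot would therefore not be enough to place the order. Fund a small experiment first, giving the same toxic tau dose together with a separate nuclear reporter vector in the same capsid, so that the reporter experiences the degeneration too. Combine human tau staining with in situ hybridization for vector-derived tau RNA in the same granule cells, using transduced entorhinal neurons from an earlier time point as the positive control. Tau RNA in those cells would undermine the endpoint, and reporter expression would point to vector escape. Tau protein without either would support transfer and justify the screen, understood as a test of uptake during degeneration.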